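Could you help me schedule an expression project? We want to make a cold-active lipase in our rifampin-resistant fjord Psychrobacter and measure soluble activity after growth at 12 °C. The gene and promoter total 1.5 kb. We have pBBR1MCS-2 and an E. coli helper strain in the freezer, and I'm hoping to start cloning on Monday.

Spend the first six days finding out whether your host takes the empty vector. Its wide host range doesn't cover every Psychrobacter, at least anecdotally. Success isn't consistent from lab to lab, and it does work in D2.

1. Request pPS-BR if it is readily available. This is your vector with a native Psychrobacter replicon added, a usable option though not demonstrably the best. Don't build it yet.
2. Grow the recipient for one day. Run triparental matings with each empty plasmid for two days on LB at 22 °C, including mixtures lacking donor or recipient.
3. Select for three days on kanamycin (20 µg/ml) and rifampin (50 µg/ml).
4. Check that the controls are bare, that the colonies are Psychrobacter, and that you can isolate the plasmid from them.

Should nothing establish, confirm transfer into a permissive host, then look at selection and restriction before changing replicons again. If pBBR1MCS-2 establishes, clone the lipase into it. If only the shuttle does, use that, and include kanamycin from starter culture to harvest.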